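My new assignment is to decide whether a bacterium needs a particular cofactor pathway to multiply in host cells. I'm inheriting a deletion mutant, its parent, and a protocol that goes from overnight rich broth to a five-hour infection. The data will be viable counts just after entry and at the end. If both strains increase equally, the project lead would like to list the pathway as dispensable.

Five good hours could just reflect the overnight culture. Rich broth masks the macrophage growth defect of Listeria menaquinone mutants, though that isn't established for my organism.

I'll therefore also grow both strains in defined medium with scarce and with plentiful cofactor, then test equal viable inocula with and without cofactor added back.

If the limited mutant keeps pace, I'll list synthesis as dispensable for those five hours. If it fails without rescue, I'll check starvation damage and delivery. If it alone fails and add-back works, I'll report a requirement dependent on prior supply.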